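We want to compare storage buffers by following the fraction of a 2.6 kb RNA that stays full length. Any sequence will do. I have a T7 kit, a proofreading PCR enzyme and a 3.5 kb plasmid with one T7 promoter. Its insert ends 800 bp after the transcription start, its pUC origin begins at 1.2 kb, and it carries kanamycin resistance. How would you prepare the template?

Your insert is much shorter than your RNA, which invites you to let transcription continue into whatever lies next. But adjoining DNA has its own history, and may tell a polymerase to stop without any sign of that on the map.

Continuing here means entering the pUC origin. It can cut short roughly half of T7 transcripts, probably by acting as an accidental terminator, though orientation and conditions may matter. Your RNA could look badly degraded before storage had even begun, and every buffer would seem worse than it is.

Get the extra length without transcribing the origin. This plasmid allows 1.2 kb, so clone at least another 1.4 kb into the insert and place a reverse primer at 2.6 kb, short of the origin. Alternatively, amplify 2.6 kb of origin-free DNA using a forward primer that carries the template's only T7 promoter. Either way, look for a single band from a DNase-treated trial on a denaturing gel before filling your storage tubes.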